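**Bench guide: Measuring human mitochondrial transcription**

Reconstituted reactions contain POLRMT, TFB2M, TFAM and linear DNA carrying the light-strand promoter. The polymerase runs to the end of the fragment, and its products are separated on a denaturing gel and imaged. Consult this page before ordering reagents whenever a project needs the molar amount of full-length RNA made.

1. Prime with the RNA trinucleotide covering +1 to +3, labeled on its 5′ phosphate. It extends efficiently and specifically even though its bases are identical.
2. Do not substitute the dinucleotide, which slips or adds the +4 nucleotide early and stalls.
3. Do not shift the trimer to +2 to +4. Its different final base resembles an anchor, but it primes poorly.
4. Check fidelity with single nucleotides. The repeated one should give no ladder, and the +4 one should add one base.
5. Confirm run-off with all four NTPs, because single additions can be dead ends.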